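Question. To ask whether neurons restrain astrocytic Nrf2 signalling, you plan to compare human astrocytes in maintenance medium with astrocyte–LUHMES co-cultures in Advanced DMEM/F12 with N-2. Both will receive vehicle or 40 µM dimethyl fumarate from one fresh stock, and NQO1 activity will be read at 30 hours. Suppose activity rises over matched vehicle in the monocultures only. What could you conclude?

Model answer. Degraded drug would be most people's first thought, but the same stock works in the monocultures.

The difficulty is that each response is measured against its own background, and the backgrounds differ. A system that its environment has already switched on responds as little as one that is being held off. Thus maltose-binding protein made in mammalian cells can fail to move on adding maltose because it is closed already, probably around a ligand from its host.

Here the neurons bring a different medium with them. If that drives Nrf2 in the vehicle wells, the ratio collapses, and we would report suppression of a pathway that is actually highly active.

No conclusion about neuronal restraint follows. Advanced DMEM/F12-based medium can raise basal Nrf2 in human astrocytes with no neurons, cAMP or GDNF present, and roughly no induction by Keap1-directed activators is the expected co-culture result. The responsible component is unidentified, and further replicates would not separate the explanations.

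Instead, give vehicle or drug to astrocytes alone in maintenance medium, the neuronal medium and Neurobasal with B-27. Divide each vehicle value by that in maintenance medium. A high ratio with induction near 1-fold suggests saturation, and Nrf2 siRNA, unlike non-targeting siRNA, should remove the excess. Then compare cultures with and without neurons in a single medium that preserves a low baseline, induction and neuronal differentiation.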